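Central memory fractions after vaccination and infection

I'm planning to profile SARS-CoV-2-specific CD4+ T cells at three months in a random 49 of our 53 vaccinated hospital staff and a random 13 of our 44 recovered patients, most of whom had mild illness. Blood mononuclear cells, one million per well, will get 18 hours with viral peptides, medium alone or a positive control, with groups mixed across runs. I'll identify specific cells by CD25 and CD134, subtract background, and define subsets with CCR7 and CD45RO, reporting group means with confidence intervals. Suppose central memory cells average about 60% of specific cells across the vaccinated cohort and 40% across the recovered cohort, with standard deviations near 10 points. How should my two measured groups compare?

My first question is whether 13 patients could be unrepresentative enough to distort the comparison. With a standard deviation of 10 points, their mean has a standard error of about 2.8 points, or 2.3 after allowing for sampling 13 of only 44. The 49 staff are nearly their whole cohort, so their sampling error is about 0.4 points. Erasing a 20-point gap would take a draw roughly eight standard errors off. Random selection favours neither strong nor weak responders, and response size does not directly set the central memory fraction anyway.

Next I wonder whether I run short of cells. A million mononuclear cells should provide roughly 200,000 to 400,000 analysable CD4 cells. If roughly 0.1 to 0.5% respond, I get 200 to 2,000 events, against perhaps 20 to 100 background events. Even at 200 events, counting error on a fraction near one half is about 3.5 points, somewhat more after subtracting background within each subset. That is well below the variation between people, so a few weak responders would add noise without hiding the gap.

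Could the stimulation change the subsets? Eighteen hours is long enough to induce CD25 and CD134, but too short for appreciable division or for naive cells to convert substantially to CD45RO. CCR7 can shift somewhat with activation, but both groups get the same treatment in mixed runs, and I see no reason for a differential shift approaching 20 points.

So I expect the measured groups to reflect their cohorts, at about 60% central memory in vaccinated staff and 40% in recovered patients. Conventional 95% confidence intervals should be roughly 57 to 63% and 34 to 46%. The vaccinated group should be clearly higher, by about 20 points with an interval of roughly 13 to 27, and the plan can go ahead as it stands.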